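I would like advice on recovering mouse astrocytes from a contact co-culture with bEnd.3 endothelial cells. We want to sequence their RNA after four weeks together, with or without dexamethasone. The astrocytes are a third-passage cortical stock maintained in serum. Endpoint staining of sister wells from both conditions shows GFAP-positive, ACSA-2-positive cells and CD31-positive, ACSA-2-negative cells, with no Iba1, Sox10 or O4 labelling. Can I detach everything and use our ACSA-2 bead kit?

Yes, the standard kit procedure suits these cultures. ACSA-2 selection runs into trouble with fresh juvenile forebrain, where O4-positive oligodendroglia can be captured too and contribute around one cell in three. Such preparations need an anti-O4 depletion beforehand. Your endpoint staining shows that this lineage is absent under both conditions, so those beads would have nothing to remove.

Detach gently, strain out clumps and confirm that ACSA-2 staining survives your detachment enzyme. Suspend up to ten million cells in cold PBS with 0.5% BSA and block as the kit directs. Label for 15 minutes in the refrigerator, with 10 µL of beads in a 100 µL reaction. Wash, spin at 300 × g for 10 minutes and apply in 500 µL to a rinsed MS column on its magnet. After three 500 µL washes, lift the column off and flush with 1 mL. Repeat with a second column.

Check a small portion for viability and CD31, since endothelial cells are your plausible contaminant, and extract RNA from the rest.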